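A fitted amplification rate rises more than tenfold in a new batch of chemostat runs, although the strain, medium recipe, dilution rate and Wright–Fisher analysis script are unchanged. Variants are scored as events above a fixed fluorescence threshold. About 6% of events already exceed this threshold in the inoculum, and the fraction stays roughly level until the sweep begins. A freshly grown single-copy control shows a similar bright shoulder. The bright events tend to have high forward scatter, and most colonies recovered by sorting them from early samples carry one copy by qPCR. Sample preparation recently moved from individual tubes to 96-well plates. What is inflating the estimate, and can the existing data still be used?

Doublets and clumps are almost certainly being scored as amplifications, probably because the plate preparation disperses cells less well. Two single-copy cells passing together look like one two-copy cell, and the script can only explain that steady 6% background by raising the mutation rate.

The data are very likely usable:

- If you have the raw files, gate singlets on pulse area against height or width, normalise fluorescence to forward scatter, and reset the threshold using the single-copy control. Reprocess both batches alike, checking that a known two-copy strain survives the gates.
- If you have only percentages, fit the observed fraction as b + (1 - b)p, where p is the true frequency and b is the background estimated from controls and early samples. This is safer than subtracting 6% and clipping at zero.
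- If background varies widely between plates, estimate it per plate or rerun frozen samples. The sweep's slope should still constrain fitness, but the rate will be less precise.

To confirm the cause, split one control culture between the tube and plate methods and compare them by microscopy and cytometry, with and without sonication. If the shoulder persists and consists of large single cells, size normalisation is the fix. For future runs, disperse and resuspend cells just before reading, and put both copy number controls on every plate.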